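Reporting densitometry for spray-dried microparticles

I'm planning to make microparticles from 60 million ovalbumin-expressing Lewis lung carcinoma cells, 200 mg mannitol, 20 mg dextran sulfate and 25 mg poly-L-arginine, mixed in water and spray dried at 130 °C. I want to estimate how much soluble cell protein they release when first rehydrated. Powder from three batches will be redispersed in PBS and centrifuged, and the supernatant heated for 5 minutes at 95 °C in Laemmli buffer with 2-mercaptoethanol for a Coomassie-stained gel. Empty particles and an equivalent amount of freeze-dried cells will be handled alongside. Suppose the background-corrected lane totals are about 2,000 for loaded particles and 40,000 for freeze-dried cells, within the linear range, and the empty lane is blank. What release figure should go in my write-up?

Report an initial release of about 5%, relative to the soluble protein recovered from an equivalent amount of freeze-dried cells. The calculation is 2,000 divided by 40,000, multiplied by 100.

The freeze-dried sample is a suitable reference because it shows how much protein the same amount of cell material gives up in PBS without the particle matrix. Both samples go through the same centrifugation, denaturation and staining, and both signals are within the linear range. Coomassie staining varies between proteins, but totals across a complex mixture are adequate for an approximate figure.

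One thing to consider is whether the polymers distort the signal. Poly-L-arginine can bind Coomassie, but the blank empty-particle lane shows that the carrier contributes no detectable staining. The two polymers are also present in roughly charge-balanced amounts, so they should mostly remain as an insoluble complex and pellet when the mannitol dissolves. Protein held in that pellet is properly excluded, because your question is how much enters solution. The same applies to any protein made insoluble during drying. Heating the supernatant in reducing SDS buffer then denatures the released protein so that it can be counted on the gel.

Calculate the percentage separately for each of the three batches and give the mean and standard deviation, along with the time spent in PBS. Suitable wording would be: "On initial rehydration in PBS, the microparticles released approximately 5% of the soluble protein recovered from an equivalent amount of freeze-dried cells, as estimated by whole-lane Coomassie densitometry. Empty particles gave no detectable signal."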